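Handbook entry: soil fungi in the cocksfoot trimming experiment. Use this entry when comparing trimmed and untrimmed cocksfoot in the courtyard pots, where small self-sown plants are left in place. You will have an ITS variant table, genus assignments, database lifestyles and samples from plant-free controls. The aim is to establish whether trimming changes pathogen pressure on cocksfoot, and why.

The usual approach is to test the summed pathogen reads and explain any fall by induced defences. However, that fall can come mostly from one taxon, which need not attack cocksfoot.

1. Rank the guild's variants by abundance and test which genera respond, because the sum hides this. Negative binomial models with false discovery rate correction are workable.
2. Rerun the abundance and diversity models without the dominant responder. Report both sets of effect sizes and P values, since lost significance does not mean a lost effect.
3. Confirm the leading identifications and look up hosts, because the lifestyle label covers pathogens of any plant. Count generalists as plausible cocksfoot pathogens, and never discard a taxon just for being abundant.
4. Record the other plants, mosses included. Absence from controls cannot establish a host, because companions, shade and moisture may all differ.
5. If the host is uncertain or reportedly another plant, first try inspecting cocksfoot and its companions separately for infection, since DNA does not prove disease.
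6. Describe an effect that fades as mostly one taxon's response, which still matters if it attacks cocksfoot. Pursue plant mechanisms when the effect persists among plausible cocksfoot pathogens.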